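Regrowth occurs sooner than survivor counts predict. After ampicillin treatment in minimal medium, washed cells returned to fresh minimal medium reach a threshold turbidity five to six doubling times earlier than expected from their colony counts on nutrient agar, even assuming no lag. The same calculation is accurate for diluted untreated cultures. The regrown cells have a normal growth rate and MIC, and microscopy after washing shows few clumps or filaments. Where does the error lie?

The colony counts are probably too low, by about 30 to 60 times (five to six doublings). Ampicillin-damaged cells from minimal medium can fail on rich agar yet recover in minimal liquid.

Count washed survivors by most probable number (MPN) in the same minimal liquid, using tenfold dilutions with five tubes each. Incubate until no new tubes turn turbid, and plate in parallel. An MPN matching your regrowth estimate confirms that the plates are missing survivors.

The cause could be the nutrients or the agar itself. If you want to keep using plates:

1. Test the nutritional shift by plating one washed sample on both minimal and nutrient agar. If minimal agar matches the MPN, use it routinely.
2. Include agar with catalase or 0.1% sodium pyruvate, since peroxide in plates can kill injured cells.
3. Recount at 48 and 72 hours to catch late colonies.

Check plates against MPN for each condition you compare. They may miss far more survivors from fast cultures than slow ones, exaggerating the protection from slow growth.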